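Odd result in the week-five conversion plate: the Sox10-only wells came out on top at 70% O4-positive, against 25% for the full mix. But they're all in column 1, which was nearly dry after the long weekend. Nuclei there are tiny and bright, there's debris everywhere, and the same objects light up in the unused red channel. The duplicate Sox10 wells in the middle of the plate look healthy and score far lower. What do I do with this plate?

Exclude column 1, because that 70% is almost certainly dead cells being scored as positive. Drying explains the shrunken, bright nuclei and debris, and signal in the unused red channel points to autofluorescence. Dead cells also bind antibodies nonspecifically. The healthy middle wells are your real Sox10-only result.

The rest of the plate is probably usable. Inspect the other edge wells and column 2, then apply the same exclusion rule to every condition, based on medium loss and nuclear appearance. Keep the images and record the reason. Rescore the remaining wells, rejecting pyknotic nuclei and objects that glow in the empty channel, and requiring O4 staining that outlines a cell and its processes. Set the threshold on your negative control and report positive cells per well as well as percentages. The full mix's 25% needs to pass the same check. If you started from adipose stromal cells, base the final ranking on branched cells positive for myelin-associated glycoprotein (MAG), since Sox10 alone can induce O4 without full conversion, at least in rat cells.

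If the exclusions leave too few replicates, treat the comparison as preliminary and repeat it. Next time, use only the inner wells, scatter conditions across them and fill the perimeter with sterile PBS. Before long weekends, top up the incubator's water tray and feed generously, about 200 µL per well in a 96-well plate. Adding a fixable dead-cell dye before fixation will make this artefact easy to exclude.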